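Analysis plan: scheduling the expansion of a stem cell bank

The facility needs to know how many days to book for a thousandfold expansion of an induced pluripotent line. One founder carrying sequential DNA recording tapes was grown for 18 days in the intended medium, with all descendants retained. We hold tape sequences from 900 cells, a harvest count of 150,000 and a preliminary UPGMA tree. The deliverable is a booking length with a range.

These data arise as cells add irreversible edits to each tape in order and pass them to their daughters. Shared leading edits record ancestry, and accumulated edits record time. The booking length, ln(1,000)/r, depends on the net growth rate r read from the dated tree.

The main decision is therefore how to date it. We will not freeze the UPGMA topology and re-estimate its branches with an editing model. That can more than double r, leaving us with less than half the days we need. An untested explanation is that misplaced cells force nearly unedited ancestors, crowding divisions toward the start.

1. We will infer topology and times jointly using SciPhy in BEAST 2, with per-tape editing rates, unequal insertion probabilities and the origin fixed at 18 days. We will allow about two weeks, or accept less precision from a smaller random subsample.
2. If computing is unavailable, we will build UPGMA from order-aware distances, multiply all branches by 18 divided by the root height, and fit a birth-death-sampling model with those times fixed. The resulting interval omits tree uncertainty, and dates may run early. Early tape saturation or changing editing rates could invalidate this fallback.
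3. We will estimate the sampling fraction as an effective parameter and compare with a run fixing it at 900/150,000. Fixing it can bias growth, possibly because capture and filtering are uneven.
4. We will report r, birth minus death, with its interval. Birth, death and sampling cannot be identified separately.
5. We will compare exp(18r) with 150,000 and ln(2)/r with the line's known doubling time. Any time-varying model faces both checks, since unrealistic early growth can reproduce the count.
6. We will convert r and its interval limits into days, assuming growth stays steady.

Simulations support joint tree inference, but evidence on growth estimates is thin, so we will verify the schedule with counts during the first expansion.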